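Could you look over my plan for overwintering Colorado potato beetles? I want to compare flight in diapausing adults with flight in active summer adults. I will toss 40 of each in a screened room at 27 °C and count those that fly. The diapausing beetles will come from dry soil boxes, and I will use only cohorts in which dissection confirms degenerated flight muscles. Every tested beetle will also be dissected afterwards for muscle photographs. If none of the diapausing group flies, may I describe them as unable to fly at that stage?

Yes, and tossing is a suitable test for this job.

A failed toss needs a second look when it is your only evidence that a dormant beetle has lost flight. Fully dormant *Luprops tristis* adults do not fly when thrown, although they take off in large numbers from an earthen tile half covered with water. For dormant, wetness-avoiding beetles whose muscles might be intact, I would try that tile before drawing conclusions.

Your cohorts, however, are selected for degeneration confirmed by dissection. That makes their failure to fly a true negative, and standing them on a wet tile could not make those muscles work.

Bring both groups to the test room temperature, toss them in the same way, and report the number flying out of 40 for each. Keep the beetles individually labelled so that each photograph can be matched with its flight record. Then describe the diapausing adults with degenerated muscles as flightless at that stage, citing the dissections alongside the counts. Go ahead as planned.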